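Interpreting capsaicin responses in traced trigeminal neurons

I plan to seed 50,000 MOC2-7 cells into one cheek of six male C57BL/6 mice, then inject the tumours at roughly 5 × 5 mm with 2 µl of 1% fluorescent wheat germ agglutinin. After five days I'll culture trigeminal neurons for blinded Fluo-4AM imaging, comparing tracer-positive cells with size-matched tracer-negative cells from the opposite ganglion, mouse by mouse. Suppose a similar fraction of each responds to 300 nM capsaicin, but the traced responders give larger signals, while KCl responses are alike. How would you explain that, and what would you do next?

I'd start with what could saturate. Capsaicin at 300 nM is roughly mid-range for native TRPV1, leaving room for larger responses. Fluo-4 has a Kd of roughly 350 nM, so KCl peaks approaching 1 µM would be compressed. That wouldn't create the capsaicin difference, but it could hide a general change in calcium handling, so I'd check headroom with ionomycin.

Could the tumour affect the opposite ganglion? At roughly 60 mm³ and growing, it might, but circulating factors reach both sides, and local exposure should far exceed any crossed influence. Shared sensitisation would narrow the gap.

I also wonder about the tracer. Roughly 20 µg in 3% of the tumour volume should label mainly local fibres, but it selects lectin-exposed cheek afferents, whereas the controls supply many tissues. Size matching and similar responder fractions make a large selection effect less likely.

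My reading is that tumour-innervating neurons have more TRPV1 activity per responsive cell, through increased expression, surface delivery or sensitisation, without recruiting new responders. Next I'd record capsaicin dose-response curves by voltage clamp, including traced neurons from tumour-free cheeks. A higher maximal current density would favour more functional channels, while a leftward shift would favour sensitised gating.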